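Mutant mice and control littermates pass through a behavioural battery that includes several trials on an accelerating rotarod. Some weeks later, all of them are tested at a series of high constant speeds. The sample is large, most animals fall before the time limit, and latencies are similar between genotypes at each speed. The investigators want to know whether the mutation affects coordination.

The mice had already been on the rod when the constant-speed test began.

Question 1. Why does that matter if both genotypes had the same trials?

Answer. Latency combines coordination with learning, and mutants may gain more from practice, even on another protocol. They could then match controls at every speed despite a real impairment. Neither a large sample nor the absence of a ceiling prevents this.

Question 2. What should the investigators do next?

Answer. After listing each animal's motor history and inspecting results by trial and sex, they should test naive littermates of the same age. Otherwise, they should add an unfamiliar challenge, such as rapid reversals, and repeat the familiar test alongside it to control for ageing. A deficit only in the new animals or task suggests compensation, whereas normal results support preserved coordination.

Question 3. What can they claim now?

Answer. They can report no detectable difference in previously trained mice, with compensation not excluded. Evidence for masking is limited, and demonstrating it would require randomising training and estimating its interaction with genotype.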